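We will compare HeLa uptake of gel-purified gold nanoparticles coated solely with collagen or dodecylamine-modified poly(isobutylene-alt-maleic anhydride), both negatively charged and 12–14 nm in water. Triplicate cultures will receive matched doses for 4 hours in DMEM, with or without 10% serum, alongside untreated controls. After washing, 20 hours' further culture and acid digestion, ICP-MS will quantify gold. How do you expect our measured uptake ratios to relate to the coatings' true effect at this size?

The sizes were measured in water, but DMEM contains roughly 150 mM salt, which screens charge. The densely carboxylated polymer shell usually tolerates this. Collagen is weakly charged and tends to self-associate at neutral pH and 37°C, so those particles will probably aggregate without serum. Aggregates settle onto cells, increasing delivery, and ICP-MS also counts adherent gold that survives washing.

I therefore expect the serum-free collagen-to-polymer ratio to overstate the coating's effect at 12–14 nm. Serum may limit clumping, making that comparison more trustworthy, although it adds a protein corona. Check light scattering and plasmon spectra in both media over four hours, and attribute differences to coating only where both types stay dispersed.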